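A hasty observer might decide that the protein DAAM1 cannot build actin at the cell membrane, since a drug meant to pull it there achieves little. In fact it barely moves, probably because existing actin filaments hold it. Briefly dissolve those, and it arrives, revealing its effect as actin regrows. In general, activity is only tested once the molecule reaches its site of action.

**Exercise**

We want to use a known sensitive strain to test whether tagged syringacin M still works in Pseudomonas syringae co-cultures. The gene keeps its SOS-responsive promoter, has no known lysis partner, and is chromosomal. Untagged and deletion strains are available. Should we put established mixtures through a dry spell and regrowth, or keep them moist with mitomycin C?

**Solution**

The protein is made in one cell and acts on another, so anything detaining it will mimic lost function. The producer's envelope corresponds to the filaments, and the sensitive cell to the membrane. If the protein is detained, we could condemn a harmless tag.

Choose drying. Mitomycin C raises transcription yet can leave competitors unsuppressed, probably for lack of release. Drying frees the protein, but unlike reversible filament removal it kills most producers, so every strain needs the same treatment.

Grow 1:1 mixtures on discs on calcium overlay plates for 16 hours at 28°C. Dry for 4 hours at about 33% humidity, transfer unrinsed to fresh plates, and count at hour 48. A functional tagged protein should lower sensitive counts relative to the deletion mixture, as the untagged one does.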